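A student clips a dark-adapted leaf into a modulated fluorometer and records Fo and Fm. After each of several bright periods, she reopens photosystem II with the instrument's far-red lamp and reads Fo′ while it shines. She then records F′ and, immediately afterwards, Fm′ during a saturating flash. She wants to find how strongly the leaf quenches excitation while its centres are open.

**Why can the usual comparison of Fo with Fo′ mislead?** The internal far-red may strengthen the measuring beam, raising Fo′ and masking much of its small decline.

**How should she correct this?** She should measure an inert fluorescent standard's signal ratio with far-red on versus off, then divide her far-red readings by it.

**How can she check her answer?** After subtracting photosystem I fluorescence, she should plot Fm/F′ − 1 against Fm/Fm′ − 1 with centres reopened. The slope estimates the ratio of open to closed quenching from almost simultaneous readings.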